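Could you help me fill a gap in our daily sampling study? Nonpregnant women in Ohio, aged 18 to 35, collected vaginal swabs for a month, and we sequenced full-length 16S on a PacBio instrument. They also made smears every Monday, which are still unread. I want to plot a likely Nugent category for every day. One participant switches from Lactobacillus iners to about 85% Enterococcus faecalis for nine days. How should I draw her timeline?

Draw those nine days as probably 0–3. Converting reads to points would show a rise to 4–6 as lactobacilli disappear, but Enterococcus-dominated communities, like Staphylococcus-dominated ones, most often score low. Her community may have changed completely without changing Nugent category.

Reconcile your long-read species names with VALENCIA's, then assign each day to the reference centroid with the greatest θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and centroid proportions. Look closely at transition days, which may nearly tie.

Retain the individual IV-C subtypes. Plot C2 (Enterococcus), C4 (Staphylococcus) and Lactobacillus-dominated days as likely low, Gardnerella- or BVAB1-rich days as likely high, and other IV-C days as uncertain. Show the subtype underneath so that her switch remains visible.

The evidence for these rare subtypes is limited, so have the Monday smears scored blind and tabulate them by subtype. Report women as well as swabs, since her nine days represent one person. Where prediction and slide disagree, recount rods and cocci separately.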